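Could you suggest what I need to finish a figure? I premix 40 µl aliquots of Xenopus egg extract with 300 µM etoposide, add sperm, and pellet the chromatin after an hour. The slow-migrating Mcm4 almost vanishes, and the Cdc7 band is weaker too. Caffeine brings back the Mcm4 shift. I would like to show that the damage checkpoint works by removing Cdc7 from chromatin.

Change your order of addition first. Premixed etoposide traps topoisomerase II on decondensing sperm, leaving small nuclei with less Cdc7 even when the checkpoint is blocked. Cdc7 is normally in excess, so your lost shift probably needs both that shortage and checkpoint-recruited PP1.

1. Start the sperm at 23 °C, confirm nuclear formation microscopically, and add drug or vehicle at about 30 minutes.
2. Run 0- and 15-minute additions alongside, all with and without 5 mM caffeine. Harvest 40, 60 and 90 minutes after the sperm.
3. Measure nuclear size, blot topoisomerase II, Cdc7, Mcm4 and PP1, and verify that late dosing activates the checkpoint.
4. Halve the Mcm4 band horizontally and calculate 100 × upper signal / total signal. Expect late dosing to leave this near normal.
5. Assess caffeine rescue protein by protein. If Mcm4 recovers without Cdc7, your figure shows checkpoint-independent Cdc7 loss plus a checkpoint-dependent drop in phosphorylation.

The timing evidence is qualitative and other labs' results are mixed, so let this comparison decide your wording.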